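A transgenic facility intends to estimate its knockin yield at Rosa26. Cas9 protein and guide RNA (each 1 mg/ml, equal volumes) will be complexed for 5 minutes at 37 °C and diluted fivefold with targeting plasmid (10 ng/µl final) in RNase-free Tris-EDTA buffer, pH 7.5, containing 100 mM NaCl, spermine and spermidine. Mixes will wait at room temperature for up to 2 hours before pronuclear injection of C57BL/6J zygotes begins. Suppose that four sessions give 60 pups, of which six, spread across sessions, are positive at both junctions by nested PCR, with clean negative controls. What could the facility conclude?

Let's start with the mix. We have 100 ng/µl each of Cas9 and guide, so guide is in roughly fivefold molar excess. The assembled complex should tolerate two hours in RNase-free buffer, and 100 mM salt limits polyamine-driven precipitation. Any modest loss is already part of the protocol's yield, and positives across sessions show that it works repeatedly.

Now we compare pups with negative controls. Pups may carry randomly integrated donor, which wild-type controls lack, so clean controls don't exclude PCR joining donor and native Rosa26 sequences. With a primer outside each homology arm, however, a false call needs both retained donor and that artefact at both ends. That could affect an occasional pup, but is unlikely to explain all six. Nested PCR also detects minor mosaic contributions, so we shouldn't equate positives with transmitting founders.

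We can conclude that the protocol yields junction-positive founders in about 10% of pups born, with a 95% interval of roughly 4 to 21%. That is a reasonable planning figure for these conditions, though it says nothing about whether polyamines helped. Intact single-copy insertion and transmission would be confirmed as usual in the offspring.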